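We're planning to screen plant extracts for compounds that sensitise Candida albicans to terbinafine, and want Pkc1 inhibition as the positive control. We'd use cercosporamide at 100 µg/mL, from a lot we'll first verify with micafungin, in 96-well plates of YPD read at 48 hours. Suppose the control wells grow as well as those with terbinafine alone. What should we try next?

Best answer: You would be verifying a reagent with one partner and relying on it with another. That establishes that it's active, but leaves open what happens in the second mixture. If a sensitiser also reduces the effect of the drug beside it, cells can lose a defence and still grow, because they have less to defend against.

Your sensitiser and drug seem to be such a pair. Cercosporamide enhances micafungin, and even other ergosterol synthesis inhibitors, yet can fail with terbinafine. It reportedly makes hypersensitive mutants resistant to it. An inactivating interaction is the suggested explanation, although it hasn't been demonstrated and the direct evidence is narrow. You could end up discarding a good assay, or deciding that your strain doesn't need Pkc1, despite the terbinafine hypersensitivity that follows genetic impairment of that kinase.

Try staurosporine next, or better, start with it. Test it alone in doublings from about 5 to 1,000 ng/mL, and keep the highest concentration that preserves about 90% of growth. A reference dose with terbinafine is 37.5 ng/mL. Run a terbinafine gradient with and without it, dividing each blank-corrected reading by its matching terbinafine-free control. For the screen, choose a terbinafine dose that alone inhibits growth by less than half but gives a clear drop with staurosporine. If you later screen against another antifungal, validate the control again with that drug.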